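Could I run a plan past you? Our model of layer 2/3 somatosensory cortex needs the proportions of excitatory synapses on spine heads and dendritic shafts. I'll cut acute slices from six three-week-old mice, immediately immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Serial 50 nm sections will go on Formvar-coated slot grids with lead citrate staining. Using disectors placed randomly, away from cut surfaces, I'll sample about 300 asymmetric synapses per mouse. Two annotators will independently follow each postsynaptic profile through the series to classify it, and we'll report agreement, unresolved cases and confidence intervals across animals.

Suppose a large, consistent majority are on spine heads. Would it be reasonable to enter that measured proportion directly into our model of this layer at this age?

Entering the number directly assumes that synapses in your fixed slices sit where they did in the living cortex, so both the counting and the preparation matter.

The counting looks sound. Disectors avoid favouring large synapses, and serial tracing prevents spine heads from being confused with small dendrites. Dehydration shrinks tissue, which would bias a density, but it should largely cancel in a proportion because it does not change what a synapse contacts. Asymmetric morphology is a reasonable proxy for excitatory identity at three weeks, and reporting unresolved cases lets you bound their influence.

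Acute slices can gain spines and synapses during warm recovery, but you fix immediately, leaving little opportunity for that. Sampling away from cut surfaces also avoids the worst blade damage.

What would have to differ for processing to mislead you? If the model needed head volumes, for example to calculate calcium concentrations, shrinkage could matter considerably. Its extent is disputed and varies with preparation, so you would then check it for your protocol. If you counted profiles in single sections, size would affect sampling and small heads could be misidentified. You are instead counting with disectors and tracing each target through the series, so a smaller head still contributes exactly one spine synapse.

I would carry out the plan as written, with about 300 synapses from each of six mice, and enter the proportion uncorrected, along with its interval across animals.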